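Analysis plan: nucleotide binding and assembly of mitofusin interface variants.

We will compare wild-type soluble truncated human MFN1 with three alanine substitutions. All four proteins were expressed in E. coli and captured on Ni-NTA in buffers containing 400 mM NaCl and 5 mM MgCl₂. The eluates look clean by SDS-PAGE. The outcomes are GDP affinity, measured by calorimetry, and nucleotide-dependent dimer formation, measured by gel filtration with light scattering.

Take the existing eluates straight to gel filtration and measure them as usual. The running buffer will be 20 mM HEPES at pH 7.5, 150 mM KCl and 5 mM MgCl₂, with 1 mM DTT except in calorimetry samples.

The capture conditions would matter for truncated MFN2, which releases GDP roughly ten times more slowly and leaves such buffers loaded with host nucleotide and largely dimeric. That protein needs magnesium-free, high-salt purification. Our constructs are all MFN1, for which ordinary buffers work, so no stripping is planned.

For binding, we will dissolve GDP in the running buffer, titrate it into each protein, subtract dilution heats and fit a single-site model. We will report the dissociation constant, enthalpy and stoichiometry with their uncertainties.

For assembly, we will run each protein with and without added nucleotide, holding protein concentration and incubation time constant. The untreated run will serve as the baseline, and any gain in dimer will be attributed to the added ligand. Each variant will be compared with wild type under identical conditions.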